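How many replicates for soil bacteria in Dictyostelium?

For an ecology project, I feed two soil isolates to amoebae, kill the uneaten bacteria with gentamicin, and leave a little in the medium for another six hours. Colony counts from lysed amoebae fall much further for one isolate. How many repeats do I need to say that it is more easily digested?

Remove the lingering gentamicin before adding repeats. Amoebae drink their medium, so even a low dose may reach engulfed bacteria and make the more sensitive isolate seem more digestible. Kill for one to two hours, wash three times, plate a baseline lysate, and continue without antibiotics. Divide final lysate counts by baseline counts. Plate supernatants throughout to confirm that outside bacteria remain a small minority. The effect's size in amoebae is uncertain, so run your old condition alongside, and doubt any difference that needs the drug and follows sensitivity.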